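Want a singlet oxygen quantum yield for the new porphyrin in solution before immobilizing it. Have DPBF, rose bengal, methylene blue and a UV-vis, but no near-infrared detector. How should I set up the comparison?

I would use rose bengal as the reference and compare DPBF bleaching rates under the same green light, in air-saturated methanol, where its quantum yield is about 0.76. Choose a wavelength where it overlaps a porphyrin Q band, usually between 515 and 560 nm, and use an LED with a narrow bandpass filter. Avoid exciting the Soret band, because DPBF absorbs there and bleaches directly.

Match the two sensitizers to an absorbance of about 0.05 to 0.1 at that wavelength. Add freshly made DPBF to give an absorbance near 1 at 410 nm, roughly 40 to 50 µM, working in dim light. The Soret band will add to that reading, so blank against the sensitizer alone and keep the total below about 1.5. If it is too strong, dilute both sensitizers or monitor on a DPBF shoulder clear of it.

Irradiate 2 to 3 mL in a stirred, capped cuvette at a fixed position, reading every 5 to 10 seconds of exposure. Dim the lamp until you get six to eight points within the first 15% of DPBF loss. Run each in triplicate from the same starting DPBF concentration. Include illuminated DPBF alone and subtract its slope, check each mixture is stable in the dark, and confirm that the porphyrin alone doesn't bleach.

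Your yield is the reference yield multiplied by the ratio of initial slopes (porphyrin over reference) and by the ratio of light absorbed (reference over porphyrin), where the fraction absorbed is 1 − 10^(−A). Expect an uncertainty of 10 to 20%.

Methylene blue, about 0.5 in methanol, is the better reference if your porphyrin absorbs usefully around 630 to 660 nm. Measuring it against rose bengal also checks your setup. If the porphyrin dissolves poorly or aggregates, move both compounds to DMF and use a reference value for that solvent. Finally, DPBF also reacts with radicals, so confirm that a few millimolar sodium azide slows the bleaching in methanol.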